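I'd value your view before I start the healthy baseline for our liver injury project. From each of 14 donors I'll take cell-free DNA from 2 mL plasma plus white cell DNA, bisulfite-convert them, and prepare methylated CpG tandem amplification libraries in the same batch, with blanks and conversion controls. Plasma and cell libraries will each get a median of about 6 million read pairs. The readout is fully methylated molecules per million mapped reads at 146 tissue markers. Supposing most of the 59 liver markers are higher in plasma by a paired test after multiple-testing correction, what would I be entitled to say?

My first question is whether the method suits both materials. Methylated CpG tandem amplification was designed for scarce, fragmented circulating DNA, and it needs only short stretches of densely methylated CpGs that survive conversion. Plasma fits that well. White cell DNA starts much longer, but bisulfite fragments it too, and its extra length should if anything help target recovery. Differences in recovery could still shift the per-million values modestly. However, well-chosen liver markers are nearly unmethylated in blood cells, so I would expect a many-fold contrast that modest scaling could not produce. Poor conversion is also an unlikely source, given shared batches, conversion controls and the requirement for fully methylated molecules.

Next I wonder about depth, since rare molecules are more easily missed in shallow libraries. To generate this result, the cell libraries would have to be substantially and consistently shallower than their partners. Both types have a median of about 6 million read pairs, and the readout is normalised to mapped reads, so variation within pairs should mostly add noise. Two millilitres of plasma holds only a few thousand genome equivalents, roughly, which makes individual markers noisy. But once those molecules are exhausted, further reads lower a deduplicated count per million, which would work against a plasma excess. Neither effect plausibly raises most of 59 markers across donors.

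I think you would be entitled to say that healthy plasma is enriched for liver-associated methylated DNA relative to the same donors' white cells, and that the best explanation is normal release of DNA from the liver. That gives you a detectable, nonzero baseline for the injury project. I would report the effect sizes and the spread between donors. The values are relative abundances, so a liver percentage or copies per millilitre would need calibration, and 14 donors provide a preliminary baseline rather than a clinical reference interval.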